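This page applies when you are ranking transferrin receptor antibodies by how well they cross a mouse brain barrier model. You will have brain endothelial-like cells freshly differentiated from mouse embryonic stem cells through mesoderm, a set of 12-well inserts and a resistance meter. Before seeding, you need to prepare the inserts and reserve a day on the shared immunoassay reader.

1. Coat with collagen IV/fibronectin, because laminin-511 gives about half the resistance.
2. Reserve day 7 or 8 after seeding. These cells need a week to seal, and at the 48 hours used for human cells, leakage can hide differences between antibodies.
3. Feed daily with 10 µM retinoic acid, which tightening requires.
4. Record (resistance − blank) × area daily, because timing may vary between lines. Low early readings are normal.
5. Assay on the plateau, within days 5–10, using inserts reaching 300 Ω·cm² to limit leakage.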